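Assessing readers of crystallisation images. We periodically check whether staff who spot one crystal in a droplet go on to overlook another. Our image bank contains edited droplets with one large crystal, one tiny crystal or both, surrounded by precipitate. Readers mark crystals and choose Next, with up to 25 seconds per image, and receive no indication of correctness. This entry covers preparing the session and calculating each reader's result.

1. Brief readers that a droplet may contain nothing. Say, "Expect anywhere from zero to two crystals, and choose Next whenever you have finished." This step matters most. Describing the bank as "one or two crystals per image" keeps readers looking until their first mark, but no longer. Their single-crystal scores rise, their two-crystal scores barely move, and the calculated deficit swells. Real droplets carry no such guarantee.

2. Make the session agree with the briefing. Next must work on an unmarked image, and no invitation or help page may promise crystals. Add some precipitate-only droplets so that the briefing is honest.

3. Prepare two companions for every two-crystal image, covering the large crystal with precipitate in one and the tiny crystal in the other. Assign them to different blocks. This keeps backgrounds comparable without showing near-duplicates together.

4. Score each reader separately. Multiply the hit rate for lone large crystals by that for lone tiny crystals, then subtract the proportion of two-crystal images on which both were marked. The result is the subsequent search miss score, the shortfall from independent detection.

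5. Try the session on a few colleagues first. For single-crystal images, compare total viewing time on misses and hits, logging expired images as 25 seconds. Misses that mostly use the whole allowance, or frequent marks on precipitate, suggest that readers are unwilling to report nothing. In that case, repeat steps 1 and 2. Do not wait for experience to fix it, because readers without feedback learn little about what they missed.

6. File the exact briefing with the single-crystal and two-crystal rates. When scores change between sessions, establish which rate changed, since a higher baseline alone does not mean more second crystals are being lost.

These precautions rest on limited evidence from timed laboratory search, so use step 5 to check them on our images. No briefing is free of expectations, and the effects of untimed viewing or phrases such as "most droplets are empty" remain uncertain.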